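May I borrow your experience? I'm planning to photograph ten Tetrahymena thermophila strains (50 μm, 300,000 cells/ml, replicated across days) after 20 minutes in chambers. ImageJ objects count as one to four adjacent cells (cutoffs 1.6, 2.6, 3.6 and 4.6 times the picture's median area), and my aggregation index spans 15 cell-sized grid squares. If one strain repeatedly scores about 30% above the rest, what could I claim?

Thresholding merges touching cells into one object, and your cutoffs convert its area back into a cell count. As long as most objects are single cells, the median is a good measure of one cell, and taking it from each picture adjusts for strains of different sizes.

Could mistakes in that splitting produce a 30% difference? A large dividing cell will sometimes count as two, and an overlapping pair as one, while assigned positions may be off by about a square. But your index spans 15 squares, roughly 750 μm, so most of the pairs contributing to it are separate objects, and a 50 μm shift changes little. The same rule applies to every strain, and undercounting big clumps would tend to shrink an aggregating strain's lead. I can't see those errors creating a repeatable gap that large.

So, with the difference holding across days, you could claim that this strain aggregates more than the other nine, scoring about 30% higher at this density after 20 minutes.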